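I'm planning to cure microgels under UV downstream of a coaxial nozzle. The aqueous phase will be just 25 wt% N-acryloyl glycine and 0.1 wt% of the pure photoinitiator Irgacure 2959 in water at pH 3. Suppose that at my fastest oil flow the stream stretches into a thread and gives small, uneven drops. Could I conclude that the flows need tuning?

An additive used at one ample dose is worth questioning, since more can give a worse product by disturbing another step. In RNA analysis, surplus capture beads can lower the signal, possibly by obstructing digestion. In microgel work, 0.1 wt% of water-dispersible TPO powder can scatter drop sizes, probably because it is 95% surfactant and promotes jetting.

That explanation needs an initiator that brings surfactant with it, however, and yours is a pure compound with no carrier. So yes, read the thread as ordinary jetting. Keep your formulation, reduce the oil flow until drops detach steadily at the tip, and collect there.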